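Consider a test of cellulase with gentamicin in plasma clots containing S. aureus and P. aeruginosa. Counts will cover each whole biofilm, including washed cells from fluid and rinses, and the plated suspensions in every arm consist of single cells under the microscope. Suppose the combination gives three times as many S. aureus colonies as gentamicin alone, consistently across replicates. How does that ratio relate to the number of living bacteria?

Dismissing this increase as a counting artifact would be a mistake. Each plated particle containing live cells yields one colony, so the dilution-corrected count is C = N/k, where N is living cells and k is their average number per particle. Labeling the combination 2 and gentamicin 1 gives C₂/C₁ = (N₂/N₁) × (k₁/k₂).

Colony ratios mislead when an enzyme leaves smaller clumps in one arm. Here both suspensions contain single cells, so k₁ = k₂ = 1. Read the ratio directly and conclude that the combination leaves three times as many viable S. aureus.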